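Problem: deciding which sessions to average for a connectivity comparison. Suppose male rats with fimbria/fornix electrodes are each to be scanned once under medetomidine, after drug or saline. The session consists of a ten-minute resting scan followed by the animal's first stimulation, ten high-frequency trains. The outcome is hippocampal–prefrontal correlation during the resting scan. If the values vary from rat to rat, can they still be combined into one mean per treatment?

Assessment: Averaging becomes misleading in these rats when the outcome is the response to high-frequency fimbria/fornix trains. The first hippocampal response is then either prolonged or brief, prolonged sessions have larger late responses, and an unbalanced mix can resemble a drug effect. Your correlations, however, come from data collected before any pulse is delivered. Nothing the trains later evoke can alter them.

Action: Pool the sessions within each treatment in the ordinary way, with one connectivity value per rat, and compare drug with saline as planned.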